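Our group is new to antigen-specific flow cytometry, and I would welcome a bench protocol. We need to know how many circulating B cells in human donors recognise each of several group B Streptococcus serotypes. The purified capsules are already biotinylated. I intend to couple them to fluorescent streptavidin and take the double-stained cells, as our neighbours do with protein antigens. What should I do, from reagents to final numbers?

Your neighbours' approach needs two additions: **pretreatment with 10 µg/mL anti-Siglec-9, and a gate accepting only a serotype's exact two colours.** These capsules display α2,3-linked sialic acid, a Siglec ligand, and a sizeable set of B cells seems to bind them that way. Double staining shows only that a cell holds the polysaccharide, without revealing which receptor holds it. An empty-streptavidin decoy cannot tell you either, and a lineage dump retains B cells by design.

Start with the reagents. With n dyes you have n(n−1)/2 combinations, so reserve one per serotype plus a vacant one. For each dye separately, add streptavidin in small portions until the molar ratio of polysaccharide to streptavidin is 4:1. Fill leftover sites with 28 µM biotin. Before use, pellet clumps at 2,500 × g for five minutes.

Keep the cells on ice throughout. Begin with 20 minutes of viability stain and Fc block in PBS, and rinse in PBS with 0.5% BSA and 2 mM EDTA. Apply your surface panel for 20 minutes and rinse. Now add the unlabelled anti-Siglec-9 in that buffer. Leaving it for 15–20 minutes and skipping the rinse is sensible, although untested as an optimum. Remove a portion as your no-multimer control, stain the remainder for 30 minutes at a multimer dose titrated around 2.5 µg/mL, and rinse.

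For each serotype, divide the B cells bearing only its combination by total B cells. List broader binders on their own, as some may be real. The vacant combination tells you how low you can measure.

Because the blocking evidence is slim, run blocked and unblocked halves of your first samples. Broad binding should shrink while single-serotype staining survives. Test probe identity on antiserum-coated beads. Lastly, compete with 100 µg/mL plain polysaccharide for 30 minutes before staining, including an unrelated serotype to reveal Siglec competition. Only the matched signal should drop.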